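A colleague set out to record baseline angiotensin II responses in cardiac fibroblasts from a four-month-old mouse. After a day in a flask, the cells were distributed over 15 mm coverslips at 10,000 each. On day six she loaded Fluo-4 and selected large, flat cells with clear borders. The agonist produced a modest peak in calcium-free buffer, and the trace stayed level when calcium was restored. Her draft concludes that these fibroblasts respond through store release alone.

The plating could explain the flat trace, so the conclusion is premature. A 15 mm circle covers about 177 mm², giving her fewer than 60 cells/mm² at seeding. Cardiac fibroblasts kept that thinly on glass become myofibroblast-like in about five days, and weak release with undetectable entry can accompany the change.

She should stain a spare coverslip for α-smooth muscle actin and repeat the experiment above roughly 300 cells/mm². No extra cells are needed. She can resuspend pre-plated cells at 1,000/µL, deposit 10 µL on dry glass as a bead under 6 mm wide, and add 1–2 mL of medium after 1–2 hours of humidified attachment. For at least the final 24 hours, 0.01% bovine serum albumin should replace serum.

Recording from small regions within central cells, she should test 100 nM angiotensin II without Ca²⁺, then restore 2 mM. Support for the density target is limited, and the actin marker only correlates with weak signaling. Nuclear counts and a density series would show whether this explanation fits her cultures.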